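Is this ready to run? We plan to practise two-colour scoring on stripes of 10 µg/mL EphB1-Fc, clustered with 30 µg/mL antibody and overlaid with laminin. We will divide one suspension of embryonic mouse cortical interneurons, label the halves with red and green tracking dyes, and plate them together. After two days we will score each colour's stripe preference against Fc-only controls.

Two populations are being judged at one concentration, which makes me pause. A stimulus sized for a sensitive responder can fall short of what its neighbour needs, leaving the neighbour apparently indifferent. Your very coating does this in basal telencephalon cultures: interneurons avoid it, while striatal neurons, which gather on stripes made at five times the concentration, stay evenly spread.

For that to happen, though, the populations must have different requirements. Your red and green cells come from the same tube, and they are the cell type that this recipe repels.

So go ahead at 10 µg/mL with 30 µg/mL antibody. For each colour, divide the density on the stripes by the sum of the densities on and off them. Both should fall below 0.5, with the controls near 0.5.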